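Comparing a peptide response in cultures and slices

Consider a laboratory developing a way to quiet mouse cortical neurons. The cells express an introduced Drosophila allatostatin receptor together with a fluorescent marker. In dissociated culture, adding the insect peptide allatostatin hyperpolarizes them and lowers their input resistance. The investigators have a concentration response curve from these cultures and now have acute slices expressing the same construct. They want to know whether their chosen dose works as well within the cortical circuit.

Before transferring a dose from isolated cells to tissue, consider whether the tissue supplies the same signal. With a native messenger such as nitric oxide, continuous release from neighboring cells can saturate the response, leaving an added dose little to do. Production must then be suppressed before a weak response can be interpreted.

Here the receptor recognizes an insect peptide that mouse cortex does not make, and related mammalian peptides do not appreciably activate it. The slice, like the culture, begins without the agonist. A direct comparison is therefore appropriate, and it proceeds as follows.

1. Record from fluorescent neurons in current clamp. Match the temperature, pipette solution and external potassium to the culture conditions, since the receptor acts by opening potassium channels.

2. Obtain a stable baseline at a similar starting voltage in both preparations. Measure input resistance with small current pulses, and find the current needed to evoke a spike.

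3. Perfuse the concentration used in culture. Measure the potential between spikes at fixed times, including one late enough for the peptide to have penetrated the slice, and repeat the current pulses.

4. For each measure, subtract the value before application from the value afterward. Wash out the peptide and confirm recovery.

5. Apply vehicle to expressing cells and peptide to slices lacking the construct. These controls reveal drift and effects unrelated to the receptor.

6. Compare the changes in slices with those in culture, accounting for cells that share an animal or a culture batch.

Similar responses justify keeping the dose. If the slice response is smaller, examine receptor expression, peptide penetration, the availability of the potassium channels, and synaptic input. A concentration series in slices will show whether a higher dose gives adequate silencing.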